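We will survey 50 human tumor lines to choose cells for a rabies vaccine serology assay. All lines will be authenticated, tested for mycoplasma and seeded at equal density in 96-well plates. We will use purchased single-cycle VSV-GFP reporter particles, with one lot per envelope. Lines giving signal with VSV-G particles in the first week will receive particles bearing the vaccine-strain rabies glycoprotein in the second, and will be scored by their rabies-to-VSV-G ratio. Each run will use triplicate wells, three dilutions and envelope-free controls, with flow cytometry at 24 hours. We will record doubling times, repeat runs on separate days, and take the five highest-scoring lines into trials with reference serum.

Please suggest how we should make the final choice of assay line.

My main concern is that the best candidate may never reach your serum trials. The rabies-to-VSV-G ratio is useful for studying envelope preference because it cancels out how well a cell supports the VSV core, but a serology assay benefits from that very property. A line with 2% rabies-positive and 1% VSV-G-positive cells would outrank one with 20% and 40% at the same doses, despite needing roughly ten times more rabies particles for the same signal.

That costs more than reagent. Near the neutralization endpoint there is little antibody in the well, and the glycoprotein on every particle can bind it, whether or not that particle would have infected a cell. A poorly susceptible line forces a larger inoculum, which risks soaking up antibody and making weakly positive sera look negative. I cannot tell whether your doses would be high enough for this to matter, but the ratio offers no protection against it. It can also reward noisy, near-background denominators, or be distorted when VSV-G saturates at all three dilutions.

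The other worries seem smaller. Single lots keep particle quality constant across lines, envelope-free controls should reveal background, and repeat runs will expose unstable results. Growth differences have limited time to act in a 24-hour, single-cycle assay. That leaves the initial screen, and I would ask whether a line could fail it yet still suit your assay. The two particles share a core but enter through different glycoproteins. A line with poor VSV-G entry could therefore look blank while admitting rabies particles well. I cannot say whether your panel contains one, but finding out costs only the extra wells for the lines you would have dropped.

Test the rabies particles on every line, and let VSV-G neither exclude nor score any of them. Rank by background-subtracted rabies titer from dilutions where the positive fraction is proportional to input, roughly below 20%, and take the five that stay highest across days. Run reference serum on each at the smallest inoculum giving a reliable signal. Choose the line that shows complete neutralization and reproducibly detects the lowest antibody concentration, with good precision around 0.5 IU/mL. Doubling time and ease of handling can decide between equals.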